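**When a response looks too small**

Anyone labelling DNA nicks with fluorescent nucleotides would assume that a crisp gel band, far from the free dye, is labelled DNA. Yet impurities in the dye stock can migrate alongside the DNA. They add light to treated and control samples alike, which drags the ratio between them toward one.

Spectroscopists face a related difficulty in the lumbar spinal cord of mice. The magnetic resonance peak conventionally called myo-inositol is probably mainly glycine there, because the two resonate almost together. A change in that peak may therefore say little about myo-inositol. Each measurement gathers everything at one coordinate under a single name.

**Worked case**

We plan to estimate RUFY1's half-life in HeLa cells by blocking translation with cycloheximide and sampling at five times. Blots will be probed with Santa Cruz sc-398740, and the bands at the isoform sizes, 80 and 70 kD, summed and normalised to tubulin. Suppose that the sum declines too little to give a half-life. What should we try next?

Before lengthening the chase, ask what the sum contains. Its bands qualified by size alone, so either could hold a counterpart of the dye impurity or the glycine. A long-lived stranger would put a floor under the decay curve, making RUFY1 seem more stable than it is.

Only a test of identity can say which band to distrust. In HeLa, RUFY1 knockdown reduces the 80 kD band seen by sc-398740 but spares the 70 kD band, which is therefore non-specific. How that protein behaves in cycloheximide is unknown, so it cannot be subtracted as a constant.

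Reanalyse the images using only the 80 kD band, with background taken away from its neighbour. Divide by tubulin and by the starting value, and extend the chase only if this curve is also shallow. Report any resulting half-life as that of the long isoform, and not of total RUFY1.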